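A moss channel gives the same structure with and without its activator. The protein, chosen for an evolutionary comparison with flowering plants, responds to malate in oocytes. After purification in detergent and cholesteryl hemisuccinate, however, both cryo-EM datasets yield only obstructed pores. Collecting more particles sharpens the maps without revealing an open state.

The sterol additive may be responsible, especially if lateral openings lead to the malate site. Its succinate group can bind there and seems to stabilize lipid obstructions, which more particles cannot cure.

To check this still provisional explanation, extract and purify fresh protein without cholesteryl hemisuccinate, changing nothing else. Prepare malate-treated and untreated grids. With symmetry switched off, separate particles by the lipid density in the pore and openings, since the backbone may hardly differ. Turn to membrane reconstitution or voltage if the same obstructed classes return.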